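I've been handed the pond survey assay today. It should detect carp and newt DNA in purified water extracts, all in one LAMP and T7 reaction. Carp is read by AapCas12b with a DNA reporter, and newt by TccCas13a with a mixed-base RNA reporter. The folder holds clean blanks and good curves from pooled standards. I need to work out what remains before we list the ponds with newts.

What would a carp-only pond show? Carp switches on AapCas12b, which can also chop that RNA reporter, so I could record imaginary newts. Neither blanks nor pooled standards would warn me.

Experience with this pairing is inconsistent, so I'll first load plenty of carp DNA alone. If the newt channel matches the blank, TccCas13a stays.

Otherwise, it gets internal-control duty at most, and newts move to HheCas13a with poly(U), which AapCas12b leaves intact. Before switching, I must screen primers and guides for a workable one-pot HheCas13a signal, then rerun carp alone.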